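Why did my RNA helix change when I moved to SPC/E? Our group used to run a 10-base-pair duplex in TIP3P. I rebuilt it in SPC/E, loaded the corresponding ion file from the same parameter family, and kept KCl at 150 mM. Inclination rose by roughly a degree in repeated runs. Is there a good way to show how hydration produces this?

Run each water with the other's ion file, and count bound potassium, before crediting hydration. Files from one family still contain different ions. In a common family, K⁺ has a radius parameter of 1.59 Å for SPC/E and 1.71 Å for TIP3P, with different well depths too. The SPC/E version makes more major-groove and phosphate contacts at the same 150 mM, plausibly compacting the helix by screening its backbone.

Give all four combinations the same box size and ion numbers, and measure inclination over the middle six pairs. Find how much inclination rises on going from TIP3P ions to SPC/E ions in each water. Average those two changes for the ion effect, and subtract it from your original gap for the water effect. If the changes disagree beyond replicate scatter, report an interaction.

Then count K⁺ by distance to the nearest RNA atom, cutting at the first minimum, near 3.5 Å. Binding and inclination should both track the ion file if ions dominate. That is likely, though it has not been widely tested. Use matched pairs again for production.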